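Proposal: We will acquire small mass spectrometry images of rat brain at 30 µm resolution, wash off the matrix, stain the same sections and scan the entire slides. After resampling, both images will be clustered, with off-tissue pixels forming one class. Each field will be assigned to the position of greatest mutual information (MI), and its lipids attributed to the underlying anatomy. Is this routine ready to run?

Review: The search compares places that differ in makeup as well as in fit. When makeup can lift a score by itself, the places with the favourable makeup win too often. An MRI index of water movement along brain vessels has this weakness, since nerve fibres running the same way raise it without any extra flow.

Your windows vary in how much empty slide they contain. MI asks only whether one label predicts another, so a lipid cluster lying over a ventricle or beyond the brain's edge earns credit. For infrared maps, this pulls matches toward background even when it is classed separately. I suspect the same here, in which case lipids would be assigned to the wrong structures.

Please add a pilot first. Identify background in both images, using ion signals before normalization and the scan's near-white pixels. On fields with independently recorded positions, compare plain MI with restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b). Here m is the share of pixels that are background in one image only, and b the share in both, with the final term zero when b = 0. Begin at α = 0.25. Tissue on background then carries a mild cost, while tissue clusters pair as they like. Proceed if the known positions are recovered and stay put as α and cluster counts vary.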